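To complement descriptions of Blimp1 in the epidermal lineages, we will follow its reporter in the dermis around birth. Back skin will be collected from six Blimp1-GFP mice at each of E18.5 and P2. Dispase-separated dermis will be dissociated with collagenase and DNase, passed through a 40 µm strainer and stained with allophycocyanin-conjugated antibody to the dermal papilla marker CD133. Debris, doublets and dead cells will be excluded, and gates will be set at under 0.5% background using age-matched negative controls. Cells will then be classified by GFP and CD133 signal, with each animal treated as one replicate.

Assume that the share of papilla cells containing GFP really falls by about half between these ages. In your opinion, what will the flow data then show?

The first thing I would consider is epidermal carryover, since differentiating epidermal and follicular cells also express Blimp1, and dispase can leave follicle fragments in the dermis, especially at P2. Those cells could inflate the total GFP-positive count. Your papilla measurement, though, is the GFP-positive share within the CD133-positive gate, and most contaminating keratinocytes should fall outside it. To erase a fall from, say, 60% to 30%, double-positive contaminants would have to make up over 40% of that gate at P2 while being absent at E18.5. That is unlikely after epidermal removal, collagenase digestion and straining, which tends to remove epithelial clumps.

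Recovery is the other consideration, because papillae are compact and may dissociate less completely in older skin. Losing papilla cells reduces the yield, but changes the proportion only if the loss depends on GFP status. Some bias is possible if mature follicles release cells less readily, although it would have to be severalfold to hide this decline. GFP persistence adds no difficulty here, since your assumption already concerns cells containing the protein.

I expect the GFP-positive share of CD133-positive cells at P2 to be roughly half its E18.5 value, with a corresponding rise in the GFP-negative share. Report that fraction for each animal, because double-positive cells as a percentage of all dermal cells will also reflect the growth of other populations.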